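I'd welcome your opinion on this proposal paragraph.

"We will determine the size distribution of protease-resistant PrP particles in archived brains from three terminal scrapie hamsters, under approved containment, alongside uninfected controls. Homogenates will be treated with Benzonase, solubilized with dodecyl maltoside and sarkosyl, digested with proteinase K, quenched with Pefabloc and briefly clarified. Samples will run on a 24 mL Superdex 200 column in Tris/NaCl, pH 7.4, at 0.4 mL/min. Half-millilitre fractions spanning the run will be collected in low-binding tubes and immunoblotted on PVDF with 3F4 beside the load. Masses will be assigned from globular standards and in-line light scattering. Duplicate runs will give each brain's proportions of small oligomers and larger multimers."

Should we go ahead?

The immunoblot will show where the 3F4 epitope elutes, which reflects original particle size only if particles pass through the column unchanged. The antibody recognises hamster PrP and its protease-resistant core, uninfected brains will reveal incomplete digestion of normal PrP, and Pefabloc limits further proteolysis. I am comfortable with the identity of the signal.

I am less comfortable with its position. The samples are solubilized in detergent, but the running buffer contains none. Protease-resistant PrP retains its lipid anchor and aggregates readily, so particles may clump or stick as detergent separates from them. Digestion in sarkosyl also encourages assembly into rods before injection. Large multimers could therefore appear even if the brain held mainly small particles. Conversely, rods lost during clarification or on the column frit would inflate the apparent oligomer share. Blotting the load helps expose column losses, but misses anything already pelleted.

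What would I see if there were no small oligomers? I might still see a late peak. Large particles would outrun the injected detergent, could stick to the resin, and might come free when the micelles catch up. They would then elute where a modest globular protein does. Light scattering could report a similarly small mass, because micelles probably far outnumber PrP particles in those fractions. Both measurements would suggest oligomers while describing detergent, and duplicates would agree. Clumping and losses during preparation restrict the claim to the clarified digest, but this error could misdescribe even that.

I would not go ahead as written. The effect need not hold in every laboratory, so I would test it by repeating the separation with both detergents in the running buffer, where a shift toward the void would suggest adsorption. I would also sediment the load and late fractions through sucrose gradients beside size standards, calling material small only if it stays near the top.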